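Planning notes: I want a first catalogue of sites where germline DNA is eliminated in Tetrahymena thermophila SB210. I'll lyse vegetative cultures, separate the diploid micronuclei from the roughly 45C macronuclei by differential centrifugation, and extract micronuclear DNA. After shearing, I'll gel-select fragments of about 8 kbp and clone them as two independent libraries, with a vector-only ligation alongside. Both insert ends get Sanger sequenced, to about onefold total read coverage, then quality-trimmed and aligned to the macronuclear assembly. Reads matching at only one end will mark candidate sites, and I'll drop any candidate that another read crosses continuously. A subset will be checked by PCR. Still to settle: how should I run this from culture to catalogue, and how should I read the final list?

Run it as planned, and read the result as a partial list of probable elimination sites, in which absence means little.

Check the micronuclear fraction with DAPI and repeat the spins until macronuclei are well below 1% of nuclei. Extract gently, size-select, and confirm that the vector-only ligation gives few colonies. After sequencing and trimming, keep uniquely mapping reads whose unmatched portion is good-quality, non-vector sequence. Apply the crossing-read filter, then rank sites highest when independent clones approach from both sides. For PCR, flanking primers should give the short, joined product from macronuclear DNA, while a flank primer paired with one in the unmatched sequence should amplify the germline junction.

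Could macronuclear carryover hide the sites? Each macronucleus holds roughly 10 to 20 times the DNA of a micronucleus, so one per hundred nuclei would supply roughly 10 to 15% of reads. Those reads align continuously, so they create no candidates, but they can veto real ones. At onefold total coverage, however, they amount to only about 0.1 to 0.15-fold, so they would cross roughly one true site in eight. Losing most sites this way would take a largely macronuclear preparation, which would be obvious under the microscope.

That modest loss is acceptable for a first catalogue, since thin sampling alone leaves over a third of individual junctions unread. The surviving sites remain good candidates, and the PCR success rate will indicate how reliable they are.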